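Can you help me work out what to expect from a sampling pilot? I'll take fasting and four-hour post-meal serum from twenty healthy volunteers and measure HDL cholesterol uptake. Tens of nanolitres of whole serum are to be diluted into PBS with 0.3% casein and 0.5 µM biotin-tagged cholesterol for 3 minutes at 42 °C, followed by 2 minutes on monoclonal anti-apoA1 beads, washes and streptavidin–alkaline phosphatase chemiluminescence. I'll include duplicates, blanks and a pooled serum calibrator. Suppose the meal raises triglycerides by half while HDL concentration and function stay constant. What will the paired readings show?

Because you label whole serum before capturing HDL, the other lipoproteins meet the probe too, and the meal adds VLDL and chylomicrons. They could lower the reading by competing for probe or raise it by riding onto the beads.

The added material is small, though. A rise from about 1 to 1.5 mM triglyceride, diluted a few thousandfold, adds roughly 0.1–0.2 mg/L of fat to a mixture containing 3 g/L of casein, which acts as a probe reservoir. That fat sits mostly in the cores of large particles, adding little surface compared with the HDL and LDL already present. LDL barely changes after a meal, so its competition is shared within each pair. The washes remove particles lacking apoA1, and chylomicrons carry only a tiny share of serum apoA1.

Expect the paired readings to be essentially the same, with post-meal to fasting ratios scattered around 1 at about your assay's imprecision. Run each pair in the same batch and report the mean ratio with its confidence interval.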